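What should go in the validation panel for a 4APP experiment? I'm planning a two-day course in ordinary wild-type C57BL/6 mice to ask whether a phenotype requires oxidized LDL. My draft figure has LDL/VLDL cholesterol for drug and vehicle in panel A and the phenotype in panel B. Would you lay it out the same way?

Put oxidized LDL per volume of plasma in panel A, right beside cholesterol. To get it, protect the plasma with antioxidant at collection and run matched volumes from both groups in an immunoassay with apoB capture and E06 detection of oxidized phospholipids. Choose a common dilution in the linear range and leave the values unnormalized. Either saturating the capture antibody or dividing by apoB turns the result into oxidation per particle.

Your draft assumes that the oxidized form falls along with the whole pool. With this drug in this strain, LDL/VLDL cholesterol halves, but oxidation per unit of protein in isolated LDL almost doubles. The total inferred from those two quantities is about the same as in controls. A flat panel B could then persuade readers that oxidized LDL is irrelevant when you may never have depleted it.

The per-volume readout is what I'd try first as the depletion criterion, though it has no validated cutoff. Plot both measurements relative to vehicle. If the E06 bar drops clearly less, cholesterol overstates the depletion. Write your legend's claim about oxidized LDL from the E06 bar.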